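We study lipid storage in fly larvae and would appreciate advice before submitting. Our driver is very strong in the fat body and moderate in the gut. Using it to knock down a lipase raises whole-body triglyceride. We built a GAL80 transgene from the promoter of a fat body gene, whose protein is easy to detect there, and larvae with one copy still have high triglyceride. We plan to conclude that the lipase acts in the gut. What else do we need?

You need to see whether the fat body has actually stopped expressing. Detecting the native protein there does not show that your transgene makes enough GAL80. Repression requires GAL80 to bind GAL4, so your most strongly driven tissue is the likeliest to escape. Success also depends on the pairing: in the brain, Pdf-GAL80 blocks DvPdf-GAL4 in small PDF neurons, whereas one copy of Cry-GAL80 does not, although those cells contain CRY. Nobody can tell from that how your construct will perform.

Put UAS-GFP into the knockdown genotype, keeping one GAL80 copy. Dissect these larvae and siblings without GAL80 at the age you use for the lipid assay, and image both at identical settings. Identify fat body with a lipid stain, and examine it throughout. Confirm that the gut remains labelled.

If fat cells retain GFP, try two copies or another fat body GAL80, and image again. Then measure triglyceride in the genotype you have verified. As long as the fat body expresses, knockdown there could account for your entire phenotype.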